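A measurement that responds to two things can manufacture a difference in either. Infrared indices of water, for example, can rate the underside of a wheat leaf wetter than its top, although it is the same leaf. Structure or composition probably shifts the reading, so measuring one object twice doesn't ensure a fair comparison.

Neither does showing the same digits twice.

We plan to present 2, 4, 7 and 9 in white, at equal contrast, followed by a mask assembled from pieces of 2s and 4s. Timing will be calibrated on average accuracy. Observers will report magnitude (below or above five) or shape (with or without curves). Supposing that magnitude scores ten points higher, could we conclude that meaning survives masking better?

Not on a score that has another contributor, because a difference in that contributor can pass for the one we want. Leaf structure has its counterpart here in digit visibility. This mask may conceal 2 and 4 best. Observers who saw no digit could then profitably answer "small", whereas shape puts those two on opposite sides. If the difference in visibility were large enough, such guessing could supply the whole advantage.

Common stimuli and a common mask leave that explanation open. To address it, run a present/absent pilot with blanks on half the trials, estimating d′ separately for every digit and observer. Compare digits away from floor and ceiling, and change the mask or individual contrasts until detection is similar. Matching is so far only a proposal, but a gap caused by this guessing should shrink when both judgements use the matched set.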